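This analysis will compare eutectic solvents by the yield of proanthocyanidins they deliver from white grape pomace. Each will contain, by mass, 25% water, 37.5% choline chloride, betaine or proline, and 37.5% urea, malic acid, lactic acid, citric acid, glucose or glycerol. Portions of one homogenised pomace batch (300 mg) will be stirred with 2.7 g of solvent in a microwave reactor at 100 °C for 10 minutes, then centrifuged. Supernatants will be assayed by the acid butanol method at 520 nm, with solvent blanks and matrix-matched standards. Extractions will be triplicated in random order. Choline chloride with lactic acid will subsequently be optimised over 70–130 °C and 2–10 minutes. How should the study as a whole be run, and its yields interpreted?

I start with the proanthocyanidins in the skins and seeds. Some dissolve, while some stay bound to cell walls and leave with the pellet. That difference is what I want to compare, but the dissolved chains then sit in hot solvent.

Can they survive? Their interflavan bonds cleave in hot acid, as the assay itself exploits. Cleavage can release bound material, but it also creates terminal units, which give no colour, and reactive intermediates that can form poorly responding products. Urea mixtures can turn alkaline on heating, favouring oxidation. A solvent-dependent loss of roughly 10–20% could reorder close competitors. That is plausible after ten minutes at 100 °C, and with roughly a doubling of rate per ten degrees, damage would be about eight times faster at 130 °C.

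Finally, the supernatant reaches acid butanol. Matrix-matched standards correct for solvent effects on colour development, but unless they also went through the reactor, they cannot reveal earlier losses.

I would keep the screen, and heat a purified grape proanthocyanidin preparation in each solvent alongside an unheated portion. I would add a shorter extraction for the leading solvents, standardise heating ramps and cooling, and repeat the recovery check at the optimisation extremes, measuring chain length by phloroglucinolysis. The yields are net amounts extracted and still assay-reactive, so a low value need not mean poor extraction. For choline chloride with lactic acid, I expect yield to rise and then level off or fall, with shorter chains in the hottest, longest runs and shorter times favoured at higher temperatures.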